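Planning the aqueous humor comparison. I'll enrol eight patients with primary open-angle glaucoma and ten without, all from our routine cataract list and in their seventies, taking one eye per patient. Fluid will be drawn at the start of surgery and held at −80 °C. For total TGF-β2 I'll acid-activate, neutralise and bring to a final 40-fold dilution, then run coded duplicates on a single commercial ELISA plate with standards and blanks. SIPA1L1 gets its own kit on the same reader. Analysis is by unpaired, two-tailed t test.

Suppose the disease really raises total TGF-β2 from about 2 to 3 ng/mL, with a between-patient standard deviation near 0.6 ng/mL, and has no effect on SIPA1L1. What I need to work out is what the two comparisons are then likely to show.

The expected TGF-β2 difference is 1 ng/mL, with a standard error of 0.6 × √(1/8 + 1/10), or about 0.28 ng/mL. That gives a t statistic near 3.5 on 16 degrees of freedom, against a critical value of 2.12. The observed difference would have to fall below about 0.6 ng/mL to miss significance.

If the study missed the effect despite good standards, blanks and duplicates, the step to examine would be sample activation and dilution, which the standards do not undergo. At 40-fold dilution, the group means become 50 and 75 pg/mL. These are low on a typical curve beginning near 30 pg/mL, and an occasional control may fall just below the bottom standard. However, an added error of 5 pg/mL in the well would raise the standard deviation only from 0.60 to about 0.63 ng/mL. Uniformly incomplete activation would shrink the difference and the biological spread together. Neither is likely to erase the effect.

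If the study instead showed a spurious disease effect, age would be a candidate invisible to every plate control. Here both groups are in their seventies and come from the same cataract list, so their mean ages will probably differ by only a year or two. Mimicking or cancelling a 50% rise would require an implausibly steep age dependence, and so small a gap is also unlikely to create a SIPA1L1 difference.

The likely outcome is therefore significantly higher total TGF-β2 in glaucoma, about 3 versus 2 ng/mL, with a typical p value near 0.003 and a 95% confidence interval for the difference of roughly 0.4 to 1.6 ng/mL. Power is about 90%. SIPA1L1 should show no significant difference, apart from the usual 5% chance of a false positive, although groups this small cannot exclude a modest effect.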